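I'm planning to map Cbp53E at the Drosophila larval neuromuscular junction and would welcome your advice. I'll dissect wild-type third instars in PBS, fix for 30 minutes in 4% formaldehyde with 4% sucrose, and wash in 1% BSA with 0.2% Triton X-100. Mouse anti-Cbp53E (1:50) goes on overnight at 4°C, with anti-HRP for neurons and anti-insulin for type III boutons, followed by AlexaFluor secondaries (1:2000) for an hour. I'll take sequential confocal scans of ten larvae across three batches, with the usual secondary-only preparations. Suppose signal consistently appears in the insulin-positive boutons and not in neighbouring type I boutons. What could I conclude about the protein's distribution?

Let's follow the preparation and ask what could make one bouton type bright and its neighbour dark. PBS dissection and formaldehyde with sucrose could cause some loss or masking of a soluble protein, but 30 minutes of fixation before Triton should retain it reasonably well. BSA has no evident reason to favour type III boutons. Type I boutons sit within a thicker subsynaptic reticulum, but this detergent treatment and overnight incubation routinely give antibodies access to them, so poor penetration is unlikely to create the whole contrast.

Next we have the labels. Sequential scanning greatly reduces bleed-through, and anti-HRP labels both bouton types, so it wouldn't produce this selectivity. Anti-insulin could, if the anti-mouse secondary recognised it, and secondary-only preparations would miss that. With different host species and suitably cross-adsorbed secondaries, this is unlikely. We can check it with one preparation omitting only anti-Cbp53E.

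Then we ask whether the primary recognises something else. General stickiness should also mark muscle and the larger type I boutons, so it fits a reproducible, cell-selective pattern poorly. Binding to a widespread relative such as calmodulin fits poorly for the same reason. We would need a cross-reacting antigen concentrated in type III terminals. That is possible, and only a null mutant or knockdown would exclude it, but nothing here favours it over the intended target.

We can conclude that Cbp53E immunoreactivity is enriched in the peptidergic type III boutons, found mainly on muscle 12, and is undetectable in neighbouring type I boutons under these conditions. The likeliest reading is that Cbp53E is distributed selectively among motor terminals, with loss of staining in a mutant providing formal confirmation. We cannot infer complete absence from type I boutons, residence in insulin-containing vesicles, or anything about type II terminals unless we score them too.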